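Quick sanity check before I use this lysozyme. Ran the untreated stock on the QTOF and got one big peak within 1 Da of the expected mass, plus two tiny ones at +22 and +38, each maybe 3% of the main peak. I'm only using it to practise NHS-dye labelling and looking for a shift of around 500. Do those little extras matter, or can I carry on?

Carry on. Those are almost certainly sodium (+22) and potassium (+38) adducts, which are routine in electrospray and come from traces of salt. They won't affect the labelling or obscure a 500 Da shift.

For a first go, use lysozyme at about 2 mg/mL (140 µM) in 0.1 M sodium bicarbonate, pH 8.3. Avoid Tris, glycine and ammonium salts, which compete for the dye. Dissolve the NHS ester in dry DMSO just before use and add two to three equivalents, keeping the DMSO below 5 to 10%. Leave it for an hour at room temperature in the dark, then quench with 50 mM Tris.

Desalt before the QTOF, either online or with a spin column suitable for a 14 kDa protein. Lysozyme has six lysines plus its N-terminus, so expect a ladder of unmodified protein and roughly +500, +1000 and perhaps +1500, each with the same little adducts. Deconvolute over about 13 to 19 kDa to catch them all. If you mostly want a single label, drop towards one equivalent and accept some unlabelled protein.

When working out the exact shift, subtract 115 Da from the dye ester's mass for the departing NHS, and leave out any counterion included in the weight on the vial.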